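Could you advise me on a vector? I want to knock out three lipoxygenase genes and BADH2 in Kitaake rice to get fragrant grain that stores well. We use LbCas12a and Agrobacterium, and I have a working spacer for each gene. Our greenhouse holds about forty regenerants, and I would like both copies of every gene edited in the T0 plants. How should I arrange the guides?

Build each guide as a hammerhead-crRNA-HDV ribozyme unit, and join all four under their own maize ubiquitin promoter, with LbCas12a in a separate strong Pol II cassette. You need both features to approach complete biallelic editing. Although Cas12a processes arrays, a compact array with only terminal ribozymes can leave most rice plants incompletely edited, even from its own strong promoter. Findings differ between labs and rest on few guide sets, so sequence every target in at least 30 independent lines and count those biallelic at all four.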